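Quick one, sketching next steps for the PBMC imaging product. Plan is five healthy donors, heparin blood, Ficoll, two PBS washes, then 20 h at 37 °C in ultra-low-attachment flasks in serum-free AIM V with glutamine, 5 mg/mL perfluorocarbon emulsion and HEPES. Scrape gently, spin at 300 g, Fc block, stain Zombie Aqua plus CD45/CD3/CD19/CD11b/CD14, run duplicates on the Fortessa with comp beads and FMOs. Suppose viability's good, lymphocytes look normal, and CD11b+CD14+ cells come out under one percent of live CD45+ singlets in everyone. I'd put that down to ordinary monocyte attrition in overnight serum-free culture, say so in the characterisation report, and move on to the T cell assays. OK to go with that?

First we need the size of the loss. Monocytes usually make up roughly 10 to 20 percent of fresh PBMCs, so under one percent means about nine-tenths or more have vanished from the gate. Some die overnight, but AIM V ordinarily supports monocytes for that long. Good overall viability doesn't settle it, because lymphocytes dominate that number and disintegrated cells aren't counted.

Could they be stuck to the flask? Low-attachment plastic and scraping make that an unlikely explanation for nearly all of them. Fc block, beads and FMOs cover ordinary background and compensation errors, although they don't show that we can recognise a monocyte after this treatment.

That brings us to the emulsion. Monocytes are the main phagocytes here, and we give them twenty hours with abundant perfluorocarbon droplets, while lymphocytes take up much less. Heavy loading could kill them, clump them, lower surface CD14, or raise side scatter enough to push them outside our gates. Flotation during the spin is unlikely, since perfluorocarbon is denser than water and loaded cells should pellet. Any of the other routes could leave normal lymphocytes and almost no visible monocytes in all five donors. With emulsion in every flask, we can't separate those effects from culture attrition.

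This matters for an imaging product, because hidden monocytes could carry much of the label, whereas true depletion could alter T cell assays that depend on accessory cells.

I'm fairly confident that reporting ordinary attrition risks concealing an effect of the product, though I can't say which mechanism applies. We should hold that wording and make two checks. First, reopen the files from ungated events, looking for high-scatter, CD14-dim or dead CD11b-positive cells. Second, culture split samples with and without emulsion, comparing absolute monocyte counts against the starting count. Until then, we report low CD11b+CD14+ recovery with the cause undetermined.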